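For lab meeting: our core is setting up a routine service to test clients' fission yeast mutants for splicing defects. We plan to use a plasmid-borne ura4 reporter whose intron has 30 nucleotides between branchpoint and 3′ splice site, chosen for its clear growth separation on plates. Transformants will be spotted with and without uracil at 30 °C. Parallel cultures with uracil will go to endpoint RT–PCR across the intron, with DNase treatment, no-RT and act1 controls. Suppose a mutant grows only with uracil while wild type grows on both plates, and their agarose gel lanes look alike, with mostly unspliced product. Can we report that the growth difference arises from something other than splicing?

Let's start with what each assay responds to. Growth without uracil requires enough correctly spliced ura4 mRNA to supply the enzyme above some threshold. The gel shows the relative amounts of two amplicons after many cycles. To exclude splicing, we need the gel to be able to see any change large enough to cross that growth threshold.

Could the unspliced band just be plasmid DNA? DNase treatment and the no-RT control deal with that, and act1 covers gross differences in RNA input. Could the mutant simply be sick? Its growth with uracil argues against that. None of these controls, however, tells us how sensitive the gel is to a loss of spliced message.

Now consider the intron. Fission yeast branchpoints usually lie only about a dozen nucleotides from the 3′ splice site, so 30 is long, and the mostly unspliced wild-type lane fits an inefficient substrate. Wild type is therefore growing on a minority of its transcripts, possibly close to the threshold, which could be why the plates separate so clearly. Suppose, purely for illustration, that splicing falls from 10% to 3%. We lose more than two thirds of the functional message, which might stop growth, while the dominant band moves only from 90% to 97%. The informative change sits in a faint band, and endpoint amplification can flatten it further. Similar lanes are thus quite compatible with a splicing defect causing the whole phenotype.

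So we cannot report a cause other than splicing, because we would risk clearing real splicing mutants. For the service, we should replace the endpoint readout with RT–qPCR of the spliced junction, normalized to total reporter RNA, and test an intronless version of the reporter in each mutant to see whether the growth defect depends on the intron. Until then, this result is a reporter growth defect with splicing unresolved.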